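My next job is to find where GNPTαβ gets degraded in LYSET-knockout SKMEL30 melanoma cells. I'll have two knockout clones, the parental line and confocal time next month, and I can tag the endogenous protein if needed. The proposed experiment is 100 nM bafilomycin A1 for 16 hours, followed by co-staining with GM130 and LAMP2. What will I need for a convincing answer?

With these cells and that treatment, I should expect Golgi staining, which needn't mark the normal degradation site. The effect hasn't been quantified or established beyond this line. Blocked Golgi exit is only a guess at the cause. Either way, I need evidence without bafilomycin.

I'll add a C-terminal 3HA tag and take long exposures of untreated lysates. Going by HEK293T cells, I should look around 15–20 kDa. Knockout-enriched bands would probably be digestion products, but I'd still have to locate them.

For that I'll isolate lysosomes magnetically, with a 24-hour load of dextran-coated magnetite and a 24-hour chase, and blot for precursor, mature protein and fragments. A faint signal could just mean efficient digestion, so matching cultures get E64d, leupeptin and pepstatin A for 24 hours before isolation and staining. I'll image all three treatments, with parental cells and a GNPTAB knockout to expose background near the Golgi.

If the protease inhibitors give LAMP2 overlap, I'll trust it. Failing that, I'll call delivery if knockout lysosomes exceed parental ones in protein or fragments in either arm, and otherwise record the route as undetermined.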